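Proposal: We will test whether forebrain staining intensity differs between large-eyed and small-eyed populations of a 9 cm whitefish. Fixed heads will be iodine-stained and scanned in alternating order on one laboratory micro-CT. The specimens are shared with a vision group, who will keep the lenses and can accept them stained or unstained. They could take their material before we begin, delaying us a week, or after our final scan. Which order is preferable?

Review: Scanner drift is the familiar threat to such a comparison, but alternating the populations takes care of it.

What concerns me is that the groups differ in a structure next to the one being measured. CT values are not independent of their surroundings. Highly attenuating objects take the low energies out of the beam, and tissue between them is assigned too little density. If those objects differ between groups, the error can differ too.

Fish lenses accumulate enough iodine to cause this beam hardening. With the second schedule they would be present during scanning, and the larger ones would probably darken the forebrain more. You could report a neural difference between populations that was produced by their eyes. The bias has not been quantified, so it cannot be assumed small, and air and water standards will not correct it.

Accept the delay and have both lenses removed before staining. Agree on the technique with the vision group, since pulling out whole eyes could disturb the optic nerves and brain. They should keep each head moist, make a small incision at the junction of cornea and sclera, cut the suspensory ligament and accommodatory muscle, and lift out only the lens. Ask for the heads back with eye cups in place and skulls closed. At this size, 50 mL of 1% iodine and 2% potassium iodide, replaced daily, should reach the brain in about four days.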